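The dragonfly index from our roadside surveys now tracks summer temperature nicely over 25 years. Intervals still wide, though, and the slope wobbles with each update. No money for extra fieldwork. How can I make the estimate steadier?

Your best bet is to model the original survey counts, since the annual index probably carries noise from changing routes, dates and weather. Some wobble will remain with only 25 summers, and shifts well within the interval are normal. I would work in this order:

1. Refit leaving out one year at a time, then one route at a time. If one hot summer drives the slope, check its data but keep it if valid. If updates also revise past index values, look at changes in route coverage.

2. Fit a negative binomial mixed model in glmmTMB or mgcv, with summer temperature as a predictor, log effort as an offset, and random effects for route, observer and year. Keep the year effect, or repeated visits will give falsely narrow intervals.

3. Add a smooth curve for date, plus time of day, wind, cloud and how unusually warm the survey day was. Dragonflies are easier to see in good weather, so this may shrink the slope as well as steady it.

4. Give each route its own summer temperature anomaly from free gridded data such as ERA5-Land. This adds information if your routes are far enough apart to have different summers.

5. Include a linear year trend, because two series that both rise will correlate regardless of cause. The interval may widen, but the slope will be more defensible. Check the yearly residuals for autocorrelation too.

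6. If you have species counts, let their slopes vary around a shared mean, so that one abundant migrant cannot swing the result.

If only the annual index survives, regress its logarithm on temperature and year, with at most one extra predictor, such as the previous year's rainfall. Overlapping records from a national monitoring scheme are the cheapest independent check.

Fix the temperature window and model before the next update, since choosing the best fit each time creates wobble of its own.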